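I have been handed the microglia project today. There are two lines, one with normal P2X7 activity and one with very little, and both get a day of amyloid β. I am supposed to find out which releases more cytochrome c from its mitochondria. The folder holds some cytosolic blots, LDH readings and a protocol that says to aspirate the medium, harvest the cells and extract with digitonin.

First I need to think about where the protein could be after a whole day. Microglia shed microvesicles and appear to load them with cytochrome c in a P2X7-dependent way. My normal line could therefore empty its cytosol faster and look like the weaker releaser. Dividing by cytosol plus mitochondria would still omit the exported protein. Low LDH cannot reassure me either, since intact cells shed vesicles.

So I should measure what the mitochondria lose. I will titrate digitonin for each line, confirm that treatment leaves COX IV unchanged, and define m as mitochondrial cytochrome c over COX IV. Each line gets its own baseline: L = 100 × (1 − m_treated/m_untreated). My answer is the difference in L, with a confidence interval across independent experiments.

The evidence for export is slim, so I want to see it myself. I will save every well's medium, return floating cells to the harvest after an 800 × g spin, and blot the 10,000 × g pellet. If cytosolic and vesicular gains fall short of the loss at equal cell equivalents, I will assay the leftover medium and call L net depletion.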